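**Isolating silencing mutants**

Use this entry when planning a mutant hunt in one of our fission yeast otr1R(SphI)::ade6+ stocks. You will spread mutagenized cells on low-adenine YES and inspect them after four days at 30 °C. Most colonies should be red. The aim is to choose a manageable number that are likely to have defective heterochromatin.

1. **Learn the color of clr4∆ with your own endogenous ade6 allele.** Confirm the allele, then streak that control, the parent and a native ade6+ strain together under screening conditions. Complete loss of H3K9 methylation is pink with ade6-DN/N but faint pink to nearly white with ade6-m210. Results are not uniform across labs, so look for yourself.

2. **Pick to that shade.** Taking only whites in the deletion background throws away classic mutants. If the control is not clearly pinker than ade6+, take every pale colony.

3. **Box whiter isolates separately.** They can identify other silencing factors, but whiteness does not measure how much heterochromatin is gone.

4. **Restreak with controls and check growth on rich medium.** Work on healthy isolates first, since near-white chaperone mutants grow slowly, but keep the others. Ignore vigor without adenine, where chaperone mutants can surpass clr4∆.

5. **Run RT-qPCR on the reporter.** Neither pink nor white proves desilencing. Enter an isolate as a hit only when its reporter RNA exceeds the parent's.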